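Dear student,

How can more of something register as less?

Yeast treated with DTT can capture more internal membrane for recycling than starved yeast, yet score lower. The assay needs a tag to be cut from the cargo, and DTT probably slows the cutting.

Mice without alpha-synuclein can keep more nerve fibres after spinal injury, yet do worse on walking tests, probably because too little dopamine drives the spared circuits. In each case, the manipulation seems to obstruct the very step that would reveal its effect.

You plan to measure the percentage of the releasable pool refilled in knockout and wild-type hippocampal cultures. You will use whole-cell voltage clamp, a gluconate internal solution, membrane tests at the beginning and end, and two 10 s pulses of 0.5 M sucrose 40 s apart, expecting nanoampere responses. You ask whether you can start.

Your stimulus could also obstruct its own readout, leaving a shortfall that you would blame on the synapse. Where the yeast assay needs cutting and the mice need dopamine, you need good electrical access. Lose some, and the second current has less driving force, making both genotypes seem to refill less than they do.

Sucrose can about double access resistance by that second pulse, though I wouldn't assume that figure holds on every rig. Happily, you can monitor your vulnerable step directly. Before starting, add a 5 mV hyperpolarizing step about 100 ms ahead of each pulse, since your present tests could miss a rise that reverses. Divide the step by the peak capacitive current. Confirm that the genotypes have similar resistance changes and response sizes, then compare their ratios as relative recovery, without claiming a percentage refilled.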